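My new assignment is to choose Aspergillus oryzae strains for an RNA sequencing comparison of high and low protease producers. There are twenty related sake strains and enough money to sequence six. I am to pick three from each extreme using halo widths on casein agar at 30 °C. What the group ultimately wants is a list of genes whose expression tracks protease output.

A rushed ranking could put a good producer in my low group, and the whole gene list would inherit that mistake. This mould overgrows its clearing at 30 °C, so a narrow rim on a warm plate doesn't establish low output.

The labels come first, then. I'll spot 1,000 conidia per strain on Czapek-Dox with 1% skim milk in place of sodium nitrate, which can show weak activity that casein misses. A known producer goes alongside. After 3 days at 30 °C I'll mark the margins, move everything to 4 °C for 7 days, and then record colony and clearing diameters. Whether an earlier reading or a different hold would do as well is open, but this is a usable schedule.

It can separate related strains that differ severalfold. I can't count on it to order close neighbours, or treat the final halo as a snapshot of day 3. Weak producers may also stay blank. So I'll shortlist broad high and low groups from the held plates, assay their culture supernatants, and sequence only strains whose difference is confirmed.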